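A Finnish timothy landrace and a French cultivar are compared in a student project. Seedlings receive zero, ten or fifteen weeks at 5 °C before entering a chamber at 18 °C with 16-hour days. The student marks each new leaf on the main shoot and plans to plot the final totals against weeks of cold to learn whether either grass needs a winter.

Chilling can advance timothy heading by a month, or make it possible at all, with little change in leaf total. A flat plot would therefore leave the question open. The student should instead track heading for about 100 days, retain non-heading plants in the results, and distinguish generative tillers from merely elongated ones by their apices. Cold is required if only chilled plants head, and the response is facultative if cold just speeds or increases heading. The conclusion holds for 16 h days, as the landrace might flower unchilled under 20 h.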